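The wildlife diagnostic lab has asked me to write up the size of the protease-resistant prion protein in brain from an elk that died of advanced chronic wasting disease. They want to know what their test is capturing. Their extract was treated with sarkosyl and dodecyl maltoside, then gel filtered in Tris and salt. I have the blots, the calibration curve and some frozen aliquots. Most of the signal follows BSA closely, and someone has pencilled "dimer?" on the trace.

Before I accept that, I should ask what else comes out there. Detergent micelles do, at around 70 kDa. Much bigger prions can accompany them, probably because they cling to the resin until the micelles wash them off. Adding a scattering detector could just give me the micelles' mass.

Late-stage rodent brain mostly yields protease-resistant multimers, from hundreds of kilodaltons to megadaltons depending on the lab, although small oligomers can prevail early in infection or after in vitro amplification. But the sticking evidence comes from hamsters and mice, and even there labs disagree. Elk needs its own test.

I'll put the extract and peak on iodixanol velocity gradients with monomer and mass markers, including a gradient with detergent. Matching sample density to the top layer will guard against reaggregation at the interface. A real dimer will barely move. I'll also repeat the column with both detergents throughout and look for movement toward the void.

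If the signal sediments fast, I'll quote the bound set by the markers. Meanwhile, my draft says "size undetermined".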